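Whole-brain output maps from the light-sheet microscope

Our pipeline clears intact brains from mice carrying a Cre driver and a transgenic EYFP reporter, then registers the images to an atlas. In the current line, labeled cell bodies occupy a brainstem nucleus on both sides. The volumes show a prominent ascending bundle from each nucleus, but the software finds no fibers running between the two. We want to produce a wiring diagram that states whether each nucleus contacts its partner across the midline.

1. Mark the crossed connection as unresolved. A transgenic reporter may display a compact bundle while leaving dispersed axons invisible, so detecting the ascending tract does not validate the empty midline. Imaging the whole volume or adding more brains cannot make up for insufficient label.

2. Label the nucleus on one side with a strongly expressing Cre-dependent AAV. This change matters most. Strong expression helps reveal fine axons, and a unilateral source lets you recognize arriving branches, which the reporter mixes with the partner's own fibers. Choose a membrane-bound red label that survives your clearing protocol and separates from EYFP. Allow three to four weeks for expression.

3. Vary the injection size, including injections that fill most of the nucleus without reaching the other side. The cortical starting volume of 200 nL may need adjusting here. Compare each outcome with the extent of labeling, because a blank result after a small injection carries little weight.

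4. Target different subdivisions in different animals. One part of a population may show a crossing more readily than another.

5. Inspect the red cell bodies. They should express EYFP and lie only in the injected nucleus, or you cannot assign the fibers to that source.

6. Step through consecutive optical planes of the partner nucleus as well as the midline, starting opposite the injection. Terminal branches may be evident even when their route across cannot be identified.

7. Add the connection if verified axons branch in the partner. Otherwise, label it "not detected" and list the subdivisions and injection sizes. Seek independent evidence, such as single-axon reconstructions, before calling it absent.

The evidence for this precaution is narrow and comes from cortex, and the roles of expression level, membrane targeting and imaging have not been separated. Some reporter negatives are correct. Comparing both channels in your injected brains will help show whether this one holds.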